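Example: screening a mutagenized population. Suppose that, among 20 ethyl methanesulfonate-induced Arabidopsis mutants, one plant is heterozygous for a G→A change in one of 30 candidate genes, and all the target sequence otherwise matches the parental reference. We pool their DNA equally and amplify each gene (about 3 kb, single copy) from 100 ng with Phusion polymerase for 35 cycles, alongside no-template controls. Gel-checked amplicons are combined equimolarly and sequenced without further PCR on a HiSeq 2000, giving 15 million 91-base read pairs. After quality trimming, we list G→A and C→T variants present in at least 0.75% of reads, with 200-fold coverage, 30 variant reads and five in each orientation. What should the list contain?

I start with what ought to be there. One mutant chromosome among 40 gives an allele fraction of 2.5%. The run yields about 2.7 billion bases over 90 kb, or roughly 30,000-fold coverage before trimming, so I expect several hundred variant reads. If the list nevertheless came out wrong, with good bands and clean blanks, where would I look?

A missing mutation would send me back to the pool, because a gel cannot show whether every plant contributed. But 100 ng holds roughly 700,000 haploid Arabidopsis genomes, including over 15,000 mutant copies, so sampling loss is negligible. The carrier would have to be underrepresented more than threefold to fall below 0.75%, which is unlikely with equally pooled DNA.

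Extra entries would make me suspect PCR, since no-template controls cannot reveal miscopying or heat-induced cytosine deamination, and both can mimic EMS changes on both read orientations. However, even a first-cycle error starts as one molecule among hundreds of thousands. Accumulated Phusion errors should be of the rough order of 0.001% per position, and this polymerase copies uracil-containing templates poorly. Neither route comes near the cutoff.

That leaves the sequencer. At this depth, an error rate of roughly 0.1% can supply 30 reads, so the count filter offers little protection. The fraction filter, though, demands about 200 reads of one particular substitution. Occasional difficult sequence contexts can reach that, but their errors are usually low in quality and concentrated in one direction, so trimming and the orientation rule should remove most. I would inspect strand balance for any borderline call.

I expect the list to contain the one real mutation, at about 2.5% of reads (roughly 500 to 750, split between orientations), and most likely nothing else. It will appear as G→A, or as C→T if the reference represents the opposite strand. Identifying the carrier will require genotyping the 20 plants individually.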